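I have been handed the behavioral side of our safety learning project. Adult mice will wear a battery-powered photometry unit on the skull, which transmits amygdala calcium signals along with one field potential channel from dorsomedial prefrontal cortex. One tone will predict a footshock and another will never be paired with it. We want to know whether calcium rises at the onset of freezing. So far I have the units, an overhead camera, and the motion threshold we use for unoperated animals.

My instinct is to retune the threshold against my own scoring. But a mouse tired of carrying a battery may park it against the floor or wall, with its nose lowered or head askew. It could be afraid or resting, and I would be guessing as much as the software. Keeping such bouts overstates fear, and dropping them loses true freezing.

So my first job is to learn whether these animals can be scored at all. The evidence is only qualitative and comes from recording transmitters, with no established safe weight or assurance that habituation helps. I need to check our own hardware.

1. I will weigh everything, cement, connector, and battery included, and make the mount as light, low, and central as possible.

2. Before booking the main surgeries, I will film a few habituated, unconditioned mice for a whole session, with and without the unit. I need a side view, since propping can be invisible from above. I will compare movement, stillness, and propping time.

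3. If they prop, or stillness increases beyond its daily variation, I will lighten or support the load and film again. Onset timing matters here, so a counterbalanced tether with a commutator is worth considering.

4. Only with normal posture will I calibrate the threshold. After conditioning, immobility should start low and climb with the shock-paired tone. I will list doubtful time separately and run the analysis counting it both ways.

5. If doubtful time stays common, freezing must come from unequipped mice on an identical protocol. I would compare tone-aligned calcium with baseline and give up the onset question.

6. I can also mark prefrontal 4 Hz episodes, where the Hilbert envelope of the zero-phase 2–6 Hz signal exceeds its median plus one median absolute deviation, both taken before the first tone. I will require a distinct spectral peak and a rise in the ratio of 2–6 Hz to 1–100 Hz power during conditioned tones. That defines a neural state. It is unvalidated as a freezing detector, and would be circular evidence for prefrontal coding of freezing.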